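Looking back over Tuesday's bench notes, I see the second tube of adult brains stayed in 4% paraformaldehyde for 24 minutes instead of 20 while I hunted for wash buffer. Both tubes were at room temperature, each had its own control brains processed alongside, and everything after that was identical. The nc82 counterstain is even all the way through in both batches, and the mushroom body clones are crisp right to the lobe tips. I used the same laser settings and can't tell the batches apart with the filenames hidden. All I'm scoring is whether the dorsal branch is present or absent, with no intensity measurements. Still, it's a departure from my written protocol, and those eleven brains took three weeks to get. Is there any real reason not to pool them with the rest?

No, pool them. Four extra minutes in 4% paraformaldehyde at room temperature is well within the usual range for adult brains, and it won't change whether a dorsal branch is there. The plausible cost of longer fixation is slightly weaker staining or poorer antibody penetration, and your even nc82 and crisp lobe tips show that neither is affecting your scoring.

Record the 24 minutes in your notebook, keep a batch column in the scoring sheet, and include that tube's controls along with its experimental brains. Then score everything with the filenames still hidden. In the methods, "fixed for 20 to 24 minutes at room temperature" covers it.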